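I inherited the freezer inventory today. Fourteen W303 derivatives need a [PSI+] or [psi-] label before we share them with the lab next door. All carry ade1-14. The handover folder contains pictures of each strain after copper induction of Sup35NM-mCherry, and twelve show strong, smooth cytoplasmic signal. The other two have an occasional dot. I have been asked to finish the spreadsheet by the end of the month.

My first impulse is to label those twelve [psi-]. But what would a [PSI+] strain look like with this reporter? Usually it would look just as smooth, so I have to enter "undetermined."

The strong signal doesn't reassure me. The fusion probably gets cut, leaving soluble fragments that still shine. That explanation is unproven, but the missed aggregates are a problem whatever causes them.

So I need Sup35NM-GFP in all fourteen, plus a verified [PSI+] stock and a [psi-][pin-] stock. I'll find the shortest exposure to 50 µM copper sulfate that gives distinct foci in the positive, then use it for everything in one session. Should that positive look smooth on the day, I won't write down any negatives.

I'll count the share of cells with foci and judge it against both references. Rings and rods get their own column, because they point to aggregates newly formed in [psi-][PIN+] cells.

The ade1-14 allele gives me an independent check. Suppression due to [PSI+] should vanish after three passages on 4 mM guanidine hydrochloride, so I'll pour those plates tomorrow.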